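Probe trials in reaching experiments are meant to isolate unconscious learning. People who have been correcting for a skewed cursor are asked to drop their strategy and reach straight. They probably drop only most of it, so a well-remembered strategy can pass for better unconscious learning. In general, whatever survives an attempt to switch off one process is credited to another.

Apply this when choosing controls for repair assays.

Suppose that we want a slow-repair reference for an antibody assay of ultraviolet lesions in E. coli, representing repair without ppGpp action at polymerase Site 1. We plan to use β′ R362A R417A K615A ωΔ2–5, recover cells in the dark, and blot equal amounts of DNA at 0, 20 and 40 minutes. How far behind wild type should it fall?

The mutations correspond to the request to stop aiming, and the remaining repair to the probe reach. The resemblance is one of logic only. This allele was designed from low-resolution structures and leaves guanine recognition largely intact. In survival assays it understates the site's importance, probably because some binding persists. Suspect, therefore, a smaller repair lag than true loss would give, although its size cannot be predicted. We would then label too much repair as independent of Site 1. Prepare the reference as follows.

1. Remove base recognition with β′ K615A I619A D622A Q623A, keeping ω whole.
2. Titrate mutant and wild-type elongation complexes, up to 12.5 µM, against 0.1 µM radiolabeled ppGpp. Confirm loss of binding before interpreting any small lag.
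3. Check that ultraviolet sensitivity approaches that of ppGpp-null cells.
4. Keep sampling within 40 minutes, because mutants largely catch up by one hour.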